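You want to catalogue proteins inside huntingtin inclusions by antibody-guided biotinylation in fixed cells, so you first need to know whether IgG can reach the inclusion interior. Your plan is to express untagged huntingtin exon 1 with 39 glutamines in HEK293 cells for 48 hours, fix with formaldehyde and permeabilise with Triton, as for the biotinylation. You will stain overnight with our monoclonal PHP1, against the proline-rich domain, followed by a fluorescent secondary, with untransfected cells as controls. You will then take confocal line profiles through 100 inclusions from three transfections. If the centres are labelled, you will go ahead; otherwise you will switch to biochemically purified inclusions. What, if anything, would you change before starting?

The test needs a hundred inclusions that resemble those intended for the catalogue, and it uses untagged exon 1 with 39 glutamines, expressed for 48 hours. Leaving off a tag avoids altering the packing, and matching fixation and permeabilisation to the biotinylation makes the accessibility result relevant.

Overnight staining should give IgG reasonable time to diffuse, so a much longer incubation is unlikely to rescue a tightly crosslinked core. But would a dark centre show that the core keeps IgG out? PHP1 recognises one short stretch of the protein, and that stretch could be buried, altered or missing in the interior while antibodies pass freely. The pilot would then reject a workable method because of the clone chosen. Untransfected cells cannot expose that error, and a fluorescent tag would show only that protein is present. What is needed is an antibody with a different binding site.

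That much follows from the logic of the test. The likely outcome is suggested only by a small body of staining results, in which PHP1 generally gives a shell and proline-repeat monoclonals can label right through 39-glutamine inclusions. Even clones sharing an epitope can behave differently, so one extra negative would settle little.

I would expand the pilot to compare PHP1 with a few proline-repeat monoclonals in parallel wells, without retrieval, so that the conditions still match the biotinylation. Any clone that labels centres in equatorial sections of well-resolved inclusions, and leaves untransfected cells blank, becomes the guide antibody. I would turn to purified inclusions only if the whole panel failed. I am fairly confident that the fixed-cell approach will prove usable.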